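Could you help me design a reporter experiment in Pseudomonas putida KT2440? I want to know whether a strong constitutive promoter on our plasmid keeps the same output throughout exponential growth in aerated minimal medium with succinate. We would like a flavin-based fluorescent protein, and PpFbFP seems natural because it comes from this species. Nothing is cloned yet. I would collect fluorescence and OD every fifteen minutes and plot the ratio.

Build the construct with iLOV, and make a GFP version with the same promoter, vector and host as a benchmark. In E. coli growing in minimal medium, PpFbFP and EcFbFP expressed from a strong plasmid T5 promoter give steadily declining fluorescence/OD, whereas iLOV and YFP hold nearly steady. That decline is not established in P. putida, but it would imitate exactly the loss of output you want to detect, so iLOV is the better starting point.

Put replicate wells of the iLOV strain, the GFP strain and nonexpressing KT2440 on one well-aerated plate in your succinate medium. You can read iLOV with excitation at 450 nm and emission at 495 nm. For each channel, calculate fluorescence/OD and subtract the value for the nonexpressing cells. Then compare the shapes of the curves over exponential growth, for example from OD 0.4 to 0.8.

If the two reporters agree, report their shared trend as the promoter's behavior. If they diverge, measure reporter mRNA over that interval and base your answer on the transcript.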